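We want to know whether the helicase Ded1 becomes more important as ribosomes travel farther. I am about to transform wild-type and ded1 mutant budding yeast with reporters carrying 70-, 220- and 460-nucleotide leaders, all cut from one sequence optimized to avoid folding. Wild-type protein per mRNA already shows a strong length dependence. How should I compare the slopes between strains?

First make sure the slopes measure distance. Optimizing against folding can load longer leaders with inhibitory C-rich motifs, so a strain difference could reflect motif sensitivity. Rebuild without the reported motifs or upstream start codons, inserting unpaired sequence between a fixed 45-nucleotide cap end and a fixed start context. Wild-type output may then fall only about twofold, though that expectation is tentative. If it falls much further, replace suspect segments without changing length. Then regress log protein per mRNA on length, strain and their interaction, which tests whether the slopes differ.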